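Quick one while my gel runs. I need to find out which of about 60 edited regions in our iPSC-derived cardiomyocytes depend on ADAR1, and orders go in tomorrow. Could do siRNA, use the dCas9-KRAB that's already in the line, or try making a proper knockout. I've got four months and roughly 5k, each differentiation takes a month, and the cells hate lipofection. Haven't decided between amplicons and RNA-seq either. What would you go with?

I'd use the dCas9-KRAB with lentiviral guides and read out by amplicon sequencing. That avoids lipofection, fits three differentiations into your time, and gives better depth at 60 regions than affordable RNA-seq.

1. Tomorrow, order three guides against the constitutive p110 promoter, two against the interferon-inducible p150 promoter, and two non-targeting controls. Choose a dual-guide vector with a marker your line lacks, since you'll want both promoters silenced. Add packaging reagents, an ADAR1 antibody and primers.

2. In month one, test guides in iPSCs and pair the best, aiming for at least 80% knockdown. Check dCas9-KRAB in cardiomyocytes as early as possible, because it can be silenced during differentiation.

3. In months two and three, run three staggered differentiations. Split each between control and ADAR1 guides, transduce once beating is established, around day 15, and harvest 10 to 14 days later. This keeps knockdown from affecting early differentiation. Check ADAR1 protein, TNNT2 and a couple of interferon-stimulated genes.

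4. Make 200 to 300 bp amplicons with primers in unique sequence outside Alus, and aim for at least 2,000 reads each. Use DNase and no-RT controls, since genomic DNA looks unedited, and sequence the DNA once to exclude SNPs. Include AZIN1 as an ADAR1 control and FLNA for ADAR2.

Allow roughly 1,500 for guides and virus, 1,500 for primers and sequencing, and the rest for culture and validation, leaving month four for repeats. Call a region dependent if editing falls consistently across differentiations, say by half. Unchanged regions are less conclusive, because residual ADAR1 can sustain efficient sites. ADAR2 may also maintain editing, especially in intronic Alus. That varies by cell type, so if many regions persist despite good knockdown, check by silencing ADARB1 alongside ADAR1 in a repeat.

If dCas9 is silenced, switch to lentiviral shRNA, or self-delivering siRNA if virus is a problem. RNA-seq is better if many regions won't amplify uniquely or you also want expression changes. I'd skip the knockout, as cloning and validation could take half your time.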